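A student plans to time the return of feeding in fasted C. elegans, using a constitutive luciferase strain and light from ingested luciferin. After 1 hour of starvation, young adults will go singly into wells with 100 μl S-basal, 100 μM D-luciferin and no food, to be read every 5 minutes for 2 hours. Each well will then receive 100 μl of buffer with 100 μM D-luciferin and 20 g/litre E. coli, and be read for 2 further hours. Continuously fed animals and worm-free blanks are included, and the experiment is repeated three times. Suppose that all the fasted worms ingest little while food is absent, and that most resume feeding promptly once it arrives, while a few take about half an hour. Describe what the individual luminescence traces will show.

I'll start with the luciferin in the well. Each holds about 10 nanomoles at first, far more than one worm can use. The added buffer also contains 100 μM, so doubling the volume leaves the concentration unchanged. Bacteria may take up a little, but they have no luciferase and are unlikely to strip the medium.

From there, luciferin has to be swallowed, because little crosses the cuticle. It passes from gut to tissues, where it is oxidised or cleared, and some leaves by defecation. Could enough accumulate during the first two hours to hide the restart? That would require uptake to fill a lasting, nearly saturating pool. These worms ingest little from a modest concentration, and the small molecule is continually lost, so I expect a low baseline with plenty of room to rise. Absorption should take minutes, blurring the onset by a reading or so without erasing a half-hour delay.

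Next, the enzyme needs ATP. Three hours without food could lower it somewhat, but young adults have fat and glycogen reserves, so ATP recovery should affect brightness more than timing.

Finally, the photons have to escape through what is now 10 g/litre of bacteria. Scattering will cost some light, and might cause a small step down on addition. That loss is immediate and fairly constant, however, whereas renewed pumping should increase delivery severalfold.

I therefore expect each fasted trace to stay low and fairly flat for two hours, probably above the blanks. Most will climb within the first one to three readings after food arrives, then fluctuate around a level broadly like that of the fed controls, possibly after an overshoot. The few late feeders will stay low for about six more readings and then climb similarly. Fed controls will be bright throughout, and the start of each sustained rise will time that worm's return to feeding to within roughly 5 to 10 minutes.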